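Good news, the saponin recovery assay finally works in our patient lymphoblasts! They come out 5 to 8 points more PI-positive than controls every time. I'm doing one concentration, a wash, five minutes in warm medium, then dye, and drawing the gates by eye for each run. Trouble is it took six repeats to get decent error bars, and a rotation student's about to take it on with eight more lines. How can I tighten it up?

Fix the gating first, then the saponin dose and recovery time. Gating by eye can shift a result by several points, which is the size of your effect. A gate in the valley can also shrink the gap by counting dim, partly resealed cells as repaired. Make one template with a generous scatter gate that retains dying cells, a singlet gate, and a PI threshold at the 99th percentile of each line's untreated negative peak, held fixed across doses. Reanalyze your six runs with the names hidden. That costs no bench time and shows both how much noise came from gating and whether the difference survives. The tighter gate doesn't help in every system and may not with saponin, so overlay the histograms and check the patient cells for a dim peak shifted right or an intermediate population, using fully permeabilized controls to define bright.

Next, run patient and control cells through about six concentrations, in 1.5-fold steps around your current one. You may be working where the gap is small. Compare one, two and five minutes of recovery, stopping on ice before adding PI, since slow cells may catch up by five. Keep a shorter time only if it reproducibly widens the gap. Give the student the three doses that separate them best, probably where controls are 20 to 50% positive. If sensitivity shifts between days, keep the full curve and compare the dose giving 50% positive cells.

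Saponin binds cholesterol, so the amount per cell matters. Count carefully, use a fixed number such as 200,000 in 100 µL, rinse away serum beforehand, and split cultures to the same density the day before. Freeze single-use aliquots from one lot. Time the exposure, wash and recovery strictly, leave the same residual volume, and recover in calcium-containing medium in a 37 °C bath.

Each run should have triplicates, untreated cells for every line, and the same reference patient and control pair. Add a calcium-free sample with PI present during saponin exposure, to distinguish greater initial damage from poorer recovery. Analyze differences within each day, which removes much of the variation between runs, and aim for three independent days per line. Include several control donors, because lymphoblast lines can differ this much anyway and the donor is your real replicate.

Have the student reproduce your reference pair with coded tubes before starting on the eight new lines.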